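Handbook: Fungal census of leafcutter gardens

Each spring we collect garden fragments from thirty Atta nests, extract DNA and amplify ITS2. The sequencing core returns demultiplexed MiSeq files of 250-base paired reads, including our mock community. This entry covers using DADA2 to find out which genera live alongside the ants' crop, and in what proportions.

Most people first run DADA2 on nearly untrimmed reads, because ITS2 length varies. However, quality can crash midway through reads from certain fungi, including Trichoderma. Filtering and merging then discard them, erasing even a dominant genus.

1. Remove primers and read-through, then plot each sample's quality in both directions, because pooled plots hide affected nests.
2. **Before filtering, run paired-end Trimmomatic with SLIDINGWINDOW:5:20 on every sample**, keeping complete pairs. This matters most, because each read loses its own bad tail.
3. Use filterAndTrim with truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50, which preserves variable lengths. Learn errors from the output, denoise and merge.
4. Divide merged by raw counts to find nests with unusual losses.
5. Rerun without step 2 and compare genus counts and proportions to see what was recovered.
6. Check the mock, since these settings have had little testing.

Mates must total the amplicon length plus 12 bases to merge. If long amplicons vanish, trim more gently or analyze forward reads alone.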